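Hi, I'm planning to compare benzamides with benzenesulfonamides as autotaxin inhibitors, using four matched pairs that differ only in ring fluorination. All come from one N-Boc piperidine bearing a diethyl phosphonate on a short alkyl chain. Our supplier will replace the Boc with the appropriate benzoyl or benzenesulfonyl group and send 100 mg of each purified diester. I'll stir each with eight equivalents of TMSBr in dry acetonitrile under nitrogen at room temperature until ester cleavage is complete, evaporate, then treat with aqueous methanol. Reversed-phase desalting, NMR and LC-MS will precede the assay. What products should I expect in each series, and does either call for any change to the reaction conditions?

We start at the phosphonate. TMSBr silylates the phosphoryl oxygen, bromide removes an ethyl group as ethyl bromide, and a second round gives the bis(trimethylsilyl) ester. Aqueous methanol then releases the phosphonic acid. We consume two equivalents, so eight leaves a comfortable excess, and running to completion deals with any lingering monoethyl ester.

Next we ask whether the groups on nitrogen survive. Boc would be vulnerable, but the supplier has already replaced it and purified the products. The benzamide oxygen can be reversibly silylated or protonated, which might tie up some reagent, but we have plenty, and workup returns the amide. Because it is tertiary, we also lack the NH needed for cyclization to a neutral oxazoline or similar ring. The sulfonamide is less basic still. HBr can cleave arenesulfonamides, but that generally takes concentrated acid, often with phenol and heat, far beyond what adventitious moisture produces in dry acetonitrile at room temperature.

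Could the quench hydrolyze the benzamides? We evaporate most of the excess TMSBr first, leaving only dilute acid in the aqueous methanol, and ordinary N-benzoylpiperidines need prolonged heating in strong acid to hydrolyze appreciably. Nor should we make methyl phosphonates, since methanol attacks the silyl esters at silicon.

That leaves fluorination as a possible difference across the pairs. Aryl C–F bonds are stable to TMSBr, and even a heavily fluorinated ring would need a better nucleophile than anything in this acidic mixture to undergo substitution. The rings are also too remote from phosphorus to alter the cleavage rate much. Desalting, NMR and LC-MS already cover residual bromide and product identity.

We should therefore get the four N-benzoyl and four N-benzenesulfonyl piperidine phosphonic acids, as free acids or salts depending on the eluent, with their fluorines intact. Neither series carries an appreciable risk of degradation, and we can run both as written.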